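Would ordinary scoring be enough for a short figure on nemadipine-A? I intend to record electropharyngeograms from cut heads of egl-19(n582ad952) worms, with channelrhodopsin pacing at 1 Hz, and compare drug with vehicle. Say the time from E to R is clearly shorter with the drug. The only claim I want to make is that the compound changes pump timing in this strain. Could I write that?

Yes, you could. You would have a clear change in E-to-R, and you only need to show that timing is affected. In egl-19(n582ad952), this interval also agrees with video that nemadipine-A shortens pumps.

The situation that calls for more is an apparent lack of effect. Briefly treated wild-type heads can give an unchanged E-to-R, even though the same drug at a higher dose lengthens filmed contractions in paced, intact animals. That result varies from lab to lab, so if you later get a flat wild-type comparison, check it by also scoring to the later r spike or by filming the grinder. Your mutant comparison has no null result to explain.

Keep the claim about timing, since cut-head recordings of this strain can miss failures to follow the light that show up in videos of intact worms.

Go ahead with the normal analysis. Score blind, calculate one mean per animal, and use a two-sided test. Then plot those values and write that nemadipine-A shortens E-to-R in this mutant.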